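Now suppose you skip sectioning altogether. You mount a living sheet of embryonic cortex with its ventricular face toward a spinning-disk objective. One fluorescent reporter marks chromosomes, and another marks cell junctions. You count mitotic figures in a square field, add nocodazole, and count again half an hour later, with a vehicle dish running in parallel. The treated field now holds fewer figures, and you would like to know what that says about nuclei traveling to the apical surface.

Your camera's field stayed the same size, but did the tissue? As microtubules disappear, tall progenitors slump, the wall thins, and their endfeet widen. Apical distances can grow about 1.2–1.3-fold. Along a line, that alone lowers mitotic density by about a fifth. Over an area, if both directions stretch equally, expect to lose around a third. Those cells have simply slid out of view.

This has not held in every laboratory, so test it in your junction channel. Outline the same patch of endfeet in the first and last frames, and divide final area by initial area. Divide again by the corresponding vehicle ratio. Now multiply your treated mitoses per unit area by that number. It already includes both directions, so do not square it. Show the raw density, the factor with its uncertainty, and the corrected density.

Only now may you interpret the difference from vehicle, which may have shrunk, vanished or reversed. And because nocodazole can also hold cells in mitosis, follow individual nuclei over time before putting a number on blocked arrivals.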